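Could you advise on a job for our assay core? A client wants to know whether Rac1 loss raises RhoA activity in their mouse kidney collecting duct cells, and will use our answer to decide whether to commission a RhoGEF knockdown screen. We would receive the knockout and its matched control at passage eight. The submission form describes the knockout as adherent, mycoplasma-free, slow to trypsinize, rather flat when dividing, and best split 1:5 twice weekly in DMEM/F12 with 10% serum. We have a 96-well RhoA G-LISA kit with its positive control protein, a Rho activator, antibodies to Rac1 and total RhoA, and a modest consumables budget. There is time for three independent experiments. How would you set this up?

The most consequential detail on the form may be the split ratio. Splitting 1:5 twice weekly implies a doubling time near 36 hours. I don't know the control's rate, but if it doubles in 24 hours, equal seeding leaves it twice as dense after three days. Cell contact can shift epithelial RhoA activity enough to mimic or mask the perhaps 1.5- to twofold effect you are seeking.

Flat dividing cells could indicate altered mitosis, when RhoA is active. Would an ordinary lysate show a change confined to the time around division? A doubling in 15% of cells reads as only 1.15-fold, which three experiments could easily miss. Rounding begins as cells enter mitosis, so the fault might already be present in G2. Flatness is thin evidence and doesn't give the direction, but it justifies sampling that stage before the client abandons a screen.

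Prepare each line in three states: asynchronous with vehicle, at G1/S after a double 2 mM thymidine block, and in G2 after about 9 µM RO-3306 for 16 to 20 hours. Adjust seeding so that densities match at harvest, and confirm comparable enrichment by DNA content. Lyse cold on the dish as the blocks end, equalize protein, and blot for Rac1 and total RhoA. Three experiments in duplicate take 36 wells, leaving room for activator and kit controls. Report knockout-to-control ratios within each state. A consistent rise in any state, beyond total RhoA, supports the screen under that condition.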